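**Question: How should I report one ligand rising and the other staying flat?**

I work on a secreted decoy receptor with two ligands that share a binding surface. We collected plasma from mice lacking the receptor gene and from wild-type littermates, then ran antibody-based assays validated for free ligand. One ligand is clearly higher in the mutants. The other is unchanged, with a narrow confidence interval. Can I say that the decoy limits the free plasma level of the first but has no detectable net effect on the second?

**Best answer:** Free levels rise when a decoy stops holding its ligands. When that is attempted with a neutralizing antibody, one ligand may be released while another stays attached, so a flat result requires a displacement test on preformed complexes.

Your mice lack the receptor gene, so there is no decoy for either ligand to remain on. Your antibodies serve only for detection. You need no displacement test, and your wording is fine. Compare the genotypes as usual and report each difference with its confidence interval.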